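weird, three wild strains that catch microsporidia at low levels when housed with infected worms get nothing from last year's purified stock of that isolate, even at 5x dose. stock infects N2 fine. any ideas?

My bet is that the stock has lost potency in storage, even at −80°C. N2 may be susceptible enough to hide a loss far bigger than fivefold, while marginal hosts drop to zero. Purify fresh spores from infected worms and use them that day, never frozen. Titrate them against the old stock on N2, and test both on the wild strains beside co-housing, scoring about 100 worms each.

If fresh spores work, keep the parasite in live worms and purify anew for each test on these strains, since it's unclear how quickly stored spores weaken. If only co-housing works, continuous exposure or worm age probably matters, so dose mixed stages daily and check early too, as some wild strains clear infection.

Also make sure the co-housed positives aren't stray donors, by using fluorescently marked ones. If it's still unexplained, sequence the parasite's rDNA from those positives, in case the donors carry a second microsporidian.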